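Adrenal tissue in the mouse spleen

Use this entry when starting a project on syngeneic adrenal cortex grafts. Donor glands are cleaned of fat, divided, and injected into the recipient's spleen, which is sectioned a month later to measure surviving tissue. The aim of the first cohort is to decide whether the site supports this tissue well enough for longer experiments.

Testing only a fine mince could wrongly rule out the spleen.

1. Include the largest safely injectable pieces. Thyroid regains perfusion here in about two days and persists at 0.5–0.7 mm, yet tends to disappear at 0.2 mm.
2. Try the needle before trimming further, because soft 0.7 mm pieces can pass a narrower 20G bore.
3. Compare several sizes at equal mass, since adrenal tissue may behave differently.
4. Choose by your own survival, necrosis, and bleeding findings, as even thyroid outcomes are inconsistent between labs.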